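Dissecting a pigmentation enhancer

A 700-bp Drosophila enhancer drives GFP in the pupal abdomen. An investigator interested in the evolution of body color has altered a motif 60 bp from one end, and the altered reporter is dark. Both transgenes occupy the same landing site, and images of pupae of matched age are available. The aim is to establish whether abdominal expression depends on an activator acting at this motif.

A dark mutant does not by itself establish a required input. An altered site may disturb nearby proteins in a way that disables an otherwise functional enhancer. The most informative comparison is therefore between damaging the region and removing it.

1. Make two different substitutions covering the whole motif and preserving spacing. These guard against newly created binding sites, although both may cause the same disturbance.
2. Truncate from the nearer end past the motif and its neighbors. Use two nested endpoints, since deeper cuts may lose other inputs. Deleting the motif alone may merely damage the region again. A central motif would need an internal deletion, which also changes spacing.
3. Assay everything beside the intact enhancer. Record expressing animals out of all transgenic animals, with pattern and intensity in each tissue.
4. Compare the outcomes. Loss with both designs supports activating input, although truncation removes neighbors too. Loss only with truncation implicates other removed sequence. If neither lowers expression, look for redundant sites and retest in an active fragment lacking them. Silent substitutions with an active truncation show that the remainder can work without this input.
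5. Investigate that last outcome by inverting roughly 50–80 bp around the motif, with and without a substitution. Repeat with different breakpoints to control for junctions. Recovery in the inverted mutant supports context-dependent disruption, provided the unmutated inversion is active.
6. Before rejecting an activator, particularly if inversion fails to rescue, mutate adjacent sites singly and together with the original substitution. Elevated or recovered GFP suggests a repressor whose removal concealed the activator's loss.

Evidence for inversion rescue is narrow, and its structural explanation is inferred. Loosely organized enhancers may behave differently, so run these comparisons in the system at hand. A region dispensable in a reporter may also be essential for reaching a distant gene, which only editing the native enhancer can establish.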